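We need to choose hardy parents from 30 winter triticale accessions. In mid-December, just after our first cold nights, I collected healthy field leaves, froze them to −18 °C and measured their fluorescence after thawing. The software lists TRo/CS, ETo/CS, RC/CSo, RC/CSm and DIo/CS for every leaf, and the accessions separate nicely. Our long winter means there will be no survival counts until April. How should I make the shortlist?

Plan to base it on a second collection. Leaves taken after weeks of natural frost predict survival better than newly hardened ones, however cleanly those separate. Repeat your assay in late winter, before spring growth, picking only uninjured blades.

For each date, average by accession and correlate dissipation (DIo/CS) with trapping (TRo/CS), electron transport (ETo/CS) and both reaction-center densities. Four negative correlations support shortlisting the highest scorers on those indicators. Anything else suggests waiting longer. The check needs no survival counts, but it is provisional, so give chosen parents a regrowth test.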